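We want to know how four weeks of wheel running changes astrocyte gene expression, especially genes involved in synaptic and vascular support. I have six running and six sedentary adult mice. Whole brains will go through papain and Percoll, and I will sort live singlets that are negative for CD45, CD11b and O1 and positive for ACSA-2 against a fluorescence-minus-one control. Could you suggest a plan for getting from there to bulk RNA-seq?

Bulk sequencing reads the RNA in every sorted event, whether or not it is a whole cell. Neuronal fragments can therefore contribute even when the neurons have died. In your preparation, events with intermediate ACSA-2 staining pass all your gates and add neuronal and endothelial transcripts, which could mimic the very response you are seeking.

Keep your exclusions, but collect only ACSA-2-high cells. To find the boundary, gate the high and intermediate populations separately and compare their forward and side scatter, which should look distinct.

Use a spare brain first. Measure Slc1a2, Syt1, Tubb3 and Pecam1 by qPCR in the unsorted suspension, the high population, and the high and intermediate populations combined. Move the boundary upward if the high population retains much neuronal or endothelial signal. The evidence gives the direction of this bias but no dependable size, so this check matters.

Sort runners and controls by identical rules, accepting the possible loss of dim astrocytes. Before testing for exercise effects, confirm that both contaminant panels are very low in log2 transcripts per million.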